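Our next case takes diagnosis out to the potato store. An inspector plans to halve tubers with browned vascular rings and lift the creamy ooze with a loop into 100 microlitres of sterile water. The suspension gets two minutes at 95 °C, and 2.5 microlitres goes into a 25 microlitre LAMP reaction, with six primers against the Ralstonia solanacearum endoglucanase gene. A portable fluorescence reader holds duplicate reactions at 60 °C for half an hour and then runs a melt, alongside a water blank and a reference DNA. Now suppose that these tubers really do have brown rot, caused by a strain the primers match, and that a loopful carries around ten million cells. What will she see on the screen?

I picture a bacterium lifted from the vascular ring, wrapped in slime among ten million neighbours. In water the slime disperses, and the cell comfortably survives any wait with its DNA intact. Then it reaches 95 °C. Within seconds its Gram-negative envelope becomes leaky and most of its enzymes begin to denature, while the endoglucanase gene remains a usable template.

Could two minutes expose too little DNA? The 2.5 microlitre aliquot is a fortieth of the suspension, so it carries about 250,000 cells' worth. Even if only 1% becomes accessible, that is 2,500 copies, against a rough LAMP requirement of tens to hundreds. Release would have to fail almost completely, which I find implausible for this organism.

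I also consider what travels with it, namely polysaccharide, a little starch and phenolics from the browned tissue. A loopful of ooze is diluted roughly a hundredfold to a thousandfold by the time it reaches the reaction, and LAMP tolerates crude material fairly well. A slight delay is possible, but I would not expect it to consume the half hour. At 60 °C, the matching primers find abundant target and copying begins.

She should see both duplicates rise in steep fluorescence curves, at roughly 10–20 minutes, followed by a melt peak at essentially the same temperature as that of the amplified reference DNA. The water blank should stay flat. The tubers will read clearly positive.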